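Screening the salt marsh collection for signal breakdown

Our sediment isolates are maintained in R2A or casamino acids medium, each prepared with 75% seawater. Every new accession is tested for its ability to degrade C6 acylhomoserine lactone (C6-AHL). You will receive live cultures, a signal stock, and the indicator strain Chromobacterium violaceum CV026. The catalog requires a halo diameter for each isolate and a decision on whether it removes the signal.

A purple halo forms when intact AHL diffuses into responsive CV026, so anything that removes the signal or blocks the response looks like degradation. Both of our media can abolish the halo with no cells present, making every accession appear positive. **Grow cells in their medium, but incubate them with AHL in phosphate-buffered saline (PBS).** The mechanism is unknown, so simply buffering the medium may fail.

1. Run cell-free PBS with 10 μM C6-AHL through steps 5 to 7. A strong halo establishes that the assay works.
2. Grow each isolate in its usual medium until turbid, about 24 hours. Some may not grow in marine broth.
3. Spin 0.5 mL at 7,000 × g for 5 minutes, remove all liquid, and wash once in PBS to limit carryover.
4. Resuspend in 0.5 mL of 1× PBS with 10 μM C6-AHL, so that the signal never sits in growth medium.
5. Shake at 30°C and 150 rpm overnight, up to 24 hours. Include cell-free PBS with and without AHL to define full and zero responses.
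6. Confirm a final pH below 7.5, because alkali inactivates AHL.
7. Pellet the cells. Load equal supernatant volumes, so that halos are comparable, into 6 mm wells in LB agar overlaid with 5 mL of 0.7% agar containing overnight CV026 diluted 1:100. Incubate for 24 hours at 30°C.
8. Score reduced or absent halos only if the incubated AHL control is clearly purple. Nearly universal positives suggest an artifact.
9. Retest hits after 15 minutes at 100°C. Continued halo loss points to adsorption or heat-stable activity.
10. Verify depletion independently by ethyl acetate extraction and liquid chromatography with mass spectrometry. Percent loss is 100 × (1 − sample signal / incubated control signal).

Enter negatives as "not detected," since pelleting discards secreted enzymes and PBS may stress salt-dependent strains. Any saltier buffer must first pass step 1.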